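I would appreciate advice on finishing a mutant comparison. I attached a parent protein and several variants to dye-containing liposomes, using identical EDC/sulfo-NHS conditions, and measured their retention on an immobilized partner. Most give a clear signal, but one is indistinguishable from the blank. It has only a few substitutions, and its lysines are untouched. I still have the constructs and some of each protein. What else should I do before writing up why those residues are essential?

Calling those residues essential now could turn an attachment failure into a biological conclusion. Substitutions outside lysines can eliminate a liposome signal while leaving the protein able to bind. Lower coupling yield or a hidden binding face is the likely explanation, although neither is firmly established.

Start by testing your leftover protein, uncoupled, against the partner by SPR or BLI, with the parent alongside. If it binds normally, suspect the conjugate.

Then repeat the whole panel through one defined linkage, since retagging only the silent mutant would leave the comparison unequal. Place an Avi-tag at the same terminus in every construct, away from the interface. Treat with BirA and biotin, remove the excess biotin thoroughly, and check that nearly all the protein shifts with neutravidin on a gel. Preincubate each protein with an aliquot of the same streptavidin liposomes. Titrate, compare matched molar loadings no higher than the signal maximum, and run wells containing blocker alone.

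For now, your draft can state only that this conjugate showed no detectable binding.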